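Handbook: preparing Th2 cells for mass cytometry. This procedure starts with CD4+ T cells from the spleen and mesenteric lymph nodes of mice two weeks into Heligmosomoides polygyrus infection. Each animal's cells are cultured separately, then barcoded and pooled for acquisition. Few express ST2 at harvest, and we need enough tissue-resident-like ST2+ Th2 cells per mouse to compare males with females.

1. Use uncoated wells without activation beads. Infection has already primed these cells, and anti-CD3/CD28 reduces both the proportion and number becoming ST2+, even alongside IL-33.
2. Culture 0.5 million cells/mL in complete RPMI with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, which supplies the tissue signal. IL-4 and anti-IFN-γ are unnecessary.
3. For extra yield, add IL-25 and TSLP together at 25 ng/mL each, because neither helps singly. The resulting cells are less well characterized.
4. Harvest on day five, since ST2+ cells accumulate gradually.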